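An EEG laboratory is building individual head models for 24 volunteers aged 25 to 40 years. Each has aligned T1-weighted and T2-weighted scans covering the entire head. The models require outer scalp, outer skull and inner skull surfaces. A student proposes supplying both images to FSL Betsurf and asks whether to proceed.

Question 1. When is adding T2 a known concern for Betsurf?

It can substantially worsen outer scalp extraction in newborns, possibly because their scalp shows poorly on T2. Thresholding T1 is the better starting point there.

Question 2. Does that concern apply to this laboratory?

No. These volunteers are adults, for whom Betsurf was designed, and T2 helps it locate the skull boundaries they need.

Question 3. What should the student do?

The student should run Betsurf with both images as proposed, inspect the overlays as usual, and build the models.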